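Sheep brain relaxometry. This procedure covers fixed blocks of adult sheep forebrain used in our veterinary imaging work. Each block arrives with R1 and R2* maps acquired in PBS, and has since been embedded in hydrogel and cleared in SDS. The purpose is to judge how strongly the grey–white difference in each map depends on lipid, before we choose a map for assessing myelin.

1. Wash out the SDS and scan in PBS, to match the original buffer. Include a vial of medium at every session as a reference.
2. Measure grey and white volumes. Clearing can as much as triple them, so a featureless map may reflect dilution as well as lipid removal.
3. Before staining, immerse the block in 47.5% 2,2′-thiodiethanol (TDE) until volume and rates are steady, then rescan. This is the essential step, because PBS leaves tissue swollen, whereas TDE can shrink it back and reveal surviving contrast.
4. Confirm that both volumes are near baseline, and assess recovery for each rate. The slight evidence available concerns aged human brain, and sheep tissue may behave differently.
5. Record 1 − C(cleared)/C(original) in each medium, where C is the white rate minus the grey rate. The PBS value alone probably exaggerates the lipid contribution.
6. Inspect the vial and echo decays, since TDE contributes protons and changes relaxation.
7. Check adjacent tissue for iron loss, which particularly affects R2*, and for lipid lingering in white matter. These also prevent either value from being a pure lipid fraction.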